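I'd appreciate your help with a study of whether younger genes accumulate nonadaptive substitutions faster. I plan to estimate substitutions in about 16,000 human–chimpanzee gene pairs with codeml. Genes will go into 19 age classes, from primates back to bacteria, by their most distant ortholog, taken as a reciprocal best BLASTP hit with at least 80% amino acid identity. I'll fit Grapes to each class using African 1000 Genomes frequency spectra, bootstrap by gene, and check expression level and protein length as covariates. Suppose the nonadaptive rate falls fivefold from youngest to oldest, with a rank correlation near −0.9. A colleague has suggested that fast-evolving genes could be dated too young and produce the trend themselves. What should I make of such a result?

Let's start with what dating by homology relies on. We need an old gene to remain recognisable in distant species, so that failing to find it means it is absent. Sensitive searches often manage this down to roughly 25–30% identity, and with those we might expect misdating to affect a minority of genes and explain only part of a strong trend.

Here, though, we require 80% identity. That works for close relatives such as humans and chimpanzees, but we are applying it all the way back to bacteria. Typical human–mouse orthologs are only about 85% identical, and most human–fish orthologs fall below the cutoff. An ancient protein that is 75% identical in mouse could be classed as primate-specific despite having obvious orthologs throughout the animals. Only exceptionally conserved proteins, such as histones and actin, will reach the deep classes, and the bacterial class should be nearly empty.

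Now suppose age has no effect and all our genes are equally old. Weakly constrained proteins cross the 80% line quickly and get called young, while strongly constrained ones get called old. Grapes then estimates the nonadaptive rate from polymorphism, which reflects that same constraint. Since constraint varies among proteins by well over fivefold, this sorting could readily yield both the fivefold decline and a correlation near −0.9. Adjusting for expression and length removes only part of that variation, and bootstrapping reproduces the bias.

So your colleague is right, and we should read this result mainly as showing that conserved proteins are constrained. A real age effect may exist, but this design cannot establish it. We should redate the genes without the identity cutoff, using profile searches, gene trees and synteny. We should then simulate equally old genes with realistic rate variation through the revised pipeline, and credit age only with a trend beyond what that null produces.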